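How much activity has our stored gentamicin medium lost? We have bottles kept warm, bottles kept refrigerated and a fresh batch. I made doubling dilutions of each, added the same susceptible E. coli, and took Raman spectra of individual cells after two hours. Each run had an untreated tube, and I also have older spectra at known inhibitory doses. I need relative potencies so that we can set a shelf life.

Most people would first plot the average spectral change against dilution. However, near the minimum inhibitory concentration (MIC), gentamicin can raise nucleic-acid bands and lower protein bands in some cells, do the reverse in others, and leave the rest unchanged. The average flattens just where you need an endpoint, and your potencies inherit that error.

After background correction and normalisation, subtract each run's untreated mean from all its cells. Using your older data, train a radial-kernel support vector machine to distinguish untreated cells from those at inhibitory doses. A linear model cannot capture both extremes. Classify the new cells individually, and take each bottle's MIC as the lowest nominal concentration where most vote "affected".

Relative potency is then MIC(fresh) / MIC(stored), so a fourfold rise means about a quarter remains.

Allow about one doubling of uncertainty in each endpoint. A shelf life based on a 10% loss needs a finer assay. This approach has had little validation, so test it on withheld days and confirm your endpoints by broth dilution.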